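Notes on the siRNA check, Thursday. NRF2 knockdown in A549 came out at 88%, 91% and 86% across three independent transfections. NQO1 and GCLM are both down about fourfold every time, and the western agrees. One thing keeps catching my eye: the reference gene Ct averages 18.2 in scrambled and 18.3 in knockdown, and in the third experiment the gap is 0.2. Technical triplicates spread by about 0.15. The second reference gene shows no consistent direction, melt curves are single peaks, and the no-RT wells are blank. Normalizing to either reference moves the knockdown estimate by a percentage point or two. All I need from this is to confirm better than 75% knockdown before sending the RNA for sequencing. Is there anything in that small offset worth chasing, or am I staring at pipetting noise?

I'm staring at pipetting noise, and the RNA can go for sequencing. A 0.1 cycle offset is smaller than the spread of my technical triplicates, and the 0.2 in the third experiment is barely larger. The second reference shows no consistent direction, so nothing suggests a general effect of the knockdown on my normalization.

Even if the offset were real, it couldn't change the decision. A shift of 0.2 cycles is about 15% in relative expression, applied only to the NRF2 that remains. My weakest result, 86% knockdown, leaves 14%, which would become about 16%, so I'd still have 84% knockdown. It would take an error of more than 0.8 cycles to pull that down to 75%. The western and the fourfold drops in NQO1 and GCLM confirm that the protein and its activity are down too.

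I'll normalize to the geometric mean of both references, record the three knockdown values and leave the qPCR there. What remains is the routine submission check: DNase-treated RNA, a fluorometric concentration and a RIN of about 8 or better for poly(A) libraries. Around 500 ng to 1 microgram per sample is usually plenty, though I'll check the facility's requirements.

All three scrambled and knockdown pairs should go through library prep and sequencing together, labelled by transfection so I can include the pairing in the differential expression model. I'll keep a small aliquot of each at minus 80 °C for validating hits later.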